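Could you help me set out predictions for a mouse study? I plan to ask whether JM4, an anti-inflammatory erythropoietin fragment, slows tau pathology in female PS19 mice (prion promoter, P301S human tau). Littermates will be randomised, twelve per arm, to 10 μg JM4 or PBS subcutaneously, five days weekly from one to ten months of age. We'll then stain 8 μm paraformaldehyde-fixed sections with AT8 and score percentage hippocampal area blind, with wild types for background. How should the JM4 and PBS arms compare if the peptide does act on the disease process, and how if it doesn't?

PS19 mice accumulate hyperphosphorylated tau over months, with microglial activation appearing before mature tangles. Inflammatory signalling can promote tau phosphorylation and spread, so an anti-inflammatory peptide has a plausible route to lowering AT8 staining. Starting at one month makes this a test of prevention, and by ten months the PBS animals should have enough hippocampal pathology for a reduction to show.

The main thing to weigh is that tau burden varies considerably between PS19 mice. Using one sex, randomised littermates and blind scoring keeps that variation from systematically favouring either arm, so it limits sensitivity without changing the prediction. As a rough guide, twelve per arm gives 80% power for a difference of 1.2 standard deviations. If the standard deviation were 40% of the PBS mean, that would be about a halving. Average the sections within each mouse and report the difference with its confidence interval.

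If JM4 slows the process that produces phosphorylated tau, the treated arm should have a lower mean AT8-positive hippocampal area than the PBS arm, probably with some overlap between individuals, while remaining above the near-zero wild-type background. If it does not, both transgenic arms should show similar, substantial staining, well above wild type. That second outcome would argue against a large effect on tau pathology at this dose, though it would leave a modest one possible.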